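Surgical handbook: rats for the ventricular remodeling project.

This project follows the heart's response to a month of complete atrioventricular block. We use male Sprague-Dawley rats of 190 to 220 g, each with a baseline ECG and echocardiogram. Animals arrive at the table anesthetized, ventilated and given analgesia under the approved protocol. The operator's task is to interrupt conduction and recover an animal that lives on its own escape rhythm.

1. **Polish a 3 cm length of 0.8 mm wire until its end is round, and mount it in the electrosurgical pencil.** Width is critical, because a 2 mm end usually meets the aorta and causes lethal hemorrhage.
2. Enter between the right third and fourth ribs, and hold back the auricle with a pointed swab. Forceps can slip or draw blood.
3. **Place the tip gently on the muscle between the fat pad and aorta, keeping off the vessel. Never push it in.** Although the node's depth invites a needle, an energized point tends to stick, and extracting it can tear the heart fatally.
4. Apply 20 W in coagulation mode for 5 seconds. Look for P waves independent of a slow, regular ventricular rhythm. If there is no block after a minute, give one more application.
5. Monitor closely for two hours, when death or returning conduction is likeliest.
6. Take five-minute ECGs after one, two and four weeks, because early block can fade. These cannot rule out intermittent conduction or establish longer stability.
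7. Audit your first cases, deaths included, since outcomes elsewhere are mixed. If rats bleed, inspect tip width, polish and aortic clearance first.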